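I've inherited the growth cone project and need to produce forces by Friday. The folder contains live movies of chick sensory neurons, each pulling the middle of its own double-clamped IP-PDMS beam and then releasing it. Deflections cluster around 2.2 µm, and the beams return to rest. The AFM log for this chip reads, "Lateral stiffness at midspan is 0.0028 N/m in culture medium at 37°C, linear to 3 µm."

I'd worry if that stiffness came from air, since submerging such beams can lower it roughly sixfold, with warmth and two days' culture adding little. But the log says medium, so the softening is already included. Dividing again would be wrong.

My deflections also sit inside the verified linear range. I'll simply use F = kδ, so 2.8 nN/µm × 2.2 µm gives about 6 nN.

I won't adjust this toward beam theory, which can run three to eight times too soft without prestress. The logged value goes into every movie's calculation.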